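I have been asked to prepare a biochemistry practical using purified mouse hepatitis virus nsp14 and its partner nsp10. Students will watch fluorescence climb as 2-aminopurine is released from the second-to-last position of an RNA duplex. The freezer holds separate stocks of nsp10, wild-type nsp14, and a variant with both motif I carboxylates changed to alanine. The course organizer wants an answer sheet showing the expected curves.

I cannot draw the variant's curve until I have measured it. Evidence on such coronavirus mutants is mixed, and a flat FRET trace need not predict this assay. Our reporter requires two excisions, so slow cutting could hide behind a lag. I will record long after wild type levels off, against enzyme-free RNA, testing each separately purified protein alone and then each nuclease with nsp10 at the same concentrations. Comparable activity from a lone protein suggests stray RNase. Activity requiring both supports residual catalysis, without excluding wild-type carryover. The sheet will say detected or not detected, with our conditions and detection limit.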